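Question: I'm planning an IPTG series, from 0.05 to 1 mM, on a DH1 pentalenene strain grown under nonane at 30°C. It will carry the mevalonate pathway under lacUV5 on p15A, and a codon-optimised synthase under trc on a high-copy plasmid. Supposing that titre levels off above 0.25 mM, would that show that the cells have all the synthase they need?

Best answer: No, because one dial is turning both production and consumption of an intermediate. Raising them together can preserve an imbalance, and a plateau may only mean that the dial has reached its limit.

IPTG induces both your plasmids, and fully induced trc can still make too little synthase. FPP would remain in excess, probably inhibiting mevalonate kinase, and you might accept a third of the possible titre as the maximum.

Codon optimisation and copy number don't rule out this shortage, so raise the synthase independently. Place it under T7, keep the upstream plasmid moderately expressed and unchanged, and repeat your series with both promoters in DH1(DE3), as T7 won't work in plain DH1. Expect roughly threefold more pentalenene at 72 hours, though that factor doesn't carry over to every synthase. Finding more soluble enzyme and less FPP alongside it would indicate that the synthase had been limiting.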